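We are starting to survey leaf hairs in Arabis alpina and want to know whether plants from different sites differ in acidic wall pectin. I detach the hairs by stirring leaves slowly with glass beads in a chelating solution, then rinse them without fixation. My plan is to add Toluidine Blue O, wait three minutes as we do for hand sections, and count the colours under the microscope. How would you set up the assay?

A whole trichome can contain pectin and still look colourless because dye has not yet got in. In Arabidopsis, gently stirred trichomes are mostly pale at 5 minutes but pink-purple after an hour, whereas vortexed ones colour within 5 minutes, probably through injury. Three minutes could therefore make your plants look pectin-poor. That evidence is qualitative and comes from another species, so treat an hour as a first guess and establish your own timing.

Keep the agitation method, speed and duration identical across sites. Mix 20 µL of rinsed hairs with 20 µL of 0.02% (w/v) aqueous dye in closed tubes, and hold them in the dark at room temperature. Inspect a few contrasting populations at 5, 30, 60 and 120 minutes, including vortexed hairs to check the dye. Adopt one time at which staining has levelled off in every population, going longer if necessary.

Score whole hairs in aqueous mounts, keeping unstained ones in the total. Check persistent paleness with Ruthenium Red before attributing it to low pectin.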